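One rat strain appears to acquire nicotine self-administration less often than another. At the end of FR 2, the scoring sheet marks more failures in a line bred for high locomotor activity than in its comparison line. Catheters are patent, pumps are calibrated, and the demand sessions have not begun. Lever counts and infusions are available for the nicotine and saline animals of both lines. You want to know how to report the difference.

**Likely cause.** A single failure label mixes rats taking little drug with rats taking plenty while pressing both levers. The latter may discriminate once nicotine requires more work, so removing them can widen the gap.

**Diagnosis.** Sort failures by criterion, using rolling three-session averages. Replace any fixed infusion minimum with each line's upper 95% saline confidence limit for the same sessions: mean + t × SD/√n, for n controls and n − 1 degrees of freedom. Look for rats above it whose active presses are less than double their inactive presses. If there are none, keep the early classification.

**Remedy.** Send those rats into escalation with the acquirers. Set a scoring window beforehand, and reclassify any that reach 2:1 as late acquirers, retaining their demand data. Waive the intake threshold at this stage, since higher prices suppress consumption. Give the FR 1, FR 2, and final proportions.

**Verification.** This remedy has not been widely tested, so see how often saline rats pass both criteria. A shrinking gap suggests delayed discrimination, but the lines may still differ, including in total intake.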